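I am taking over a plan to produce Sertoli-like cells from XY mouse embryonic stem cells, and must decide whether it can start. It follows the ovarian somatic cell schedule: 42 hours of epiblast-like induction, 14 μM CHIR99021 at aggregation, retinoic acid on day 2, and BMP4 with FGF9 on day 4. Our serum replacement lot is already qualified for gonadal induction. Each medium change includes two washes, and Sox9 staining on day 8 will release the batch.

Most people would fret about the serum replacement lot, but ours is qualified for this use.

I am less comfortable relying on washes to separate stages when the first stage uses a signal that opposes my final goal. Washing removes a compound, but need not undo the state it has induced. Cells might go on responding to an instruction that is no longer in the dish.

For me, that instruction is WNT activation by CHIR99021. Whether it really persists is unsettled, but this schedule gives Foxl2-high, Amh-poor cells even from XY lines, and I have no grounds to think that rinsing will change that. Worse, Pax8-positive supporting-like cells also express Sox9, so I might release a batch containing almost no Sertoli-like cells.

The plan needs an active WNT block before I start. CHIR99021 stays, as it drives Nr5a1 induction, and I will write 20 μM IWR1 into the day 4 change. A customary 2 μM would be tenfold below the condition known to work. FGF9 will be 2 ng/mL and BMP4 will remain at 20 ng/mL, because its pro-ovarian role in embryos does not stop functional Sertoli-like cells forming here. I will use 10% KnockOut Serum Replacement, and on day 8 stain for AMH and PAX8 as well, comparing against wells without IWR1.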